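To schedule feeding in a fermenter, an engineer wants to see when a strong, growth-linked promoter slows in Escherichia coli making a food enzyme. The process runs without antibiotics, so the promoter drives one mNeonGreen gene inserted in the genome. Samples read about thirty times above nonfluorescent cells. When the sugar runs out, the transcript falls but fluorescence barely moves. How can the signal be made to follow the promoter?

Suppose protein is made at rate s, matures at rate m, and is lost at rate d, the sum of degradation and dilution. The fraction surviving to mature is m/(m + d), and mature molecules last 1/d on average. Steady fluorescence is therefore proportional to

F = s × m/(m + d) × 1/d.

After shutoff, the signal halves in roughly ln(2)/d. For stable protein in nongrowing cells, d approaches zero, which explains the plateau.

An ssrA degradation tag raises d, but costs brightness twice, through survival and through lifetime. Plasmids compensate with a large s. One gene copy supplies far less against the same background, so even AAV, the apparent compromise on plasmids, can leave nothing detectable.

It follows that the engineer should begin with the slow ASV tag. Because mNeonGreen is unusually tag-sensitive, expect a half-life near an hour with over half the brightness retained.

Those estimates come from Salmonella, and findings vary among laboratories. Check them by blocking translation and timing the halving of the tagged to untagged ratio, using background-subtracted fluorescence per optical density.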